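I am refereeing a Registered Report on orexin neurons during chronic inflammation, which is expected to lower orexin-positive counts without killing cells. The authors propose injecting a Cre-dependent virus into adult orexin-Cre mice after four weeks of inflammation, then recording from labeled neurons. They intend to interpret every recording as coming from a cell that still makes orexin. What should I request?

Their virus might also label orexin-negative cells. After prenatal valproate, extra neonatal mouse prefrontal neurons lack parvalbumin yet contain parvalbumin-driven Cre, possibly left from earlier transcription, and are virally accessible. Adult hypothalamus need not match, so request Cre staining at week four in about three inflamed and three control mice, paired separately with orexin peptide and transcript. Stable Cre totals with more orexin-negative cells would warrant a pilot injection, retaining labeled negative cells for comparison with controls. If Cre falls too, reaching those cells calls for earlier labeling. Make this stain a condition of acceptance.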